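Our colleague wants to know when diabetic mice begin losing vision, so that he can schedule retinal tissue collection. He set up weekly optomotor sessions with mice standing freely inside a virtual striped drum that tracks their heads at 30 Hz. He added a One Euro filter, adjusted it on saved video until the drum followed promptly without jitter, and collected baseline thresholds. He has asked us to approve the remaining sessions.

These thresholds come from an exchange in which the mouse moves the drum and also sees it move. A quick shift swells the stripes on one side, much like an approaching object. The animal may recoil, causing another shift and another recoil. Such bouts could pass for poor vision and misdate its onset.

His filter smooths least during sudden movements, exactly when slowing is needed. Saved video cannot test the remedy because it cannot react.

He should instead center the drum on the mean of the last 20 head positions, leaving rotation and scored head angles outside the filter. With live mice, he should log head and drum positions and gradually extend the window until shifts no longer set off repeated jerks. Support for the starting value is informal, so this check should decide the setting.

The cost is modest: a 10 mm offset at 250 mm briefly alters spatial frequency by up to about 4%. We recommend fixing the tuned window for all groups and weeks, then repeating the baseline before choosing collection dates.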